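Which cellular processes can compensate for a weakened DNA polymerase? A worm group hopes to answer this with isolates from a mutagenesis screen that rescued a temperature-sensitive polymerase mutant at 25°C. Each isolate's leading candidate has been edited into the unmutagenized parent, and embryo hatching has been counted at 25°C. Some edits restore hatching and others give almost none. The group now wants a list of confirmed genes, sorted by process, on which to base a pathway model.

The usual approach keeps only edits that rescue at 25°C, but this can drop real suppressors, and whole processes with them.

As a simple model, let embryos hatch when function exceeds a threshold H. The parent supplies F(T), which rises as temperature T falls. The candidate adds c, and other variants add b. Recovery in the screen shows only that F(25) + c + b > H. The clean edit needs F(25) + c > H, which does not follow. Hatching can therefore be near zero although c is positive.

Now cool until F(T) is almost H, where parental survivors first appear. Even a small c then carries many embryos across, and half a degree may suffice.

So locate that temperature in 0.5°C steps, since no universal offset is known. Assay parent, isolates and edits together at each step, comparing hatched over laid embryos per mother within temperatures. Add genes that reproducibly rescue only below 25°C to the list as partial suppressors. Remove a gene only if its edit fails near the threshold and reversion leaves its isolate unchanged. Build the pathway model from that list.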